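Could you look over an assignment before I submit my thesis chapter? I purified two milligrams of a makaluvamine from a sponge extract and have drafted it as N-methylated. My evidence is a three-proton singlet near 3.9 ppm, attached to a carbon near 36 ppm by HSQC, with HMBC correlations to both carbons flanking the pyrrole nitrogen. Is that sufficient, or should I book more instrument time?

Keep the N-methyl assignment and write it up. Apparent methyl evidence misleads in this family when it consists of •CH₃ or CH₄ losses in MS/MS, because collisions can drive those losses from a methyl-free core, apparently by rearrangement. Your measurements are NMR of the intact molecule in solution, where no such fragmentation occurs. The integral establishes a methyl, its carbon shift fits attachment to nitrogen rather than oxygen, and the HMBC correlations locate it. Tabulate those data with your usual characterisation. This question needs no further instrument time.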